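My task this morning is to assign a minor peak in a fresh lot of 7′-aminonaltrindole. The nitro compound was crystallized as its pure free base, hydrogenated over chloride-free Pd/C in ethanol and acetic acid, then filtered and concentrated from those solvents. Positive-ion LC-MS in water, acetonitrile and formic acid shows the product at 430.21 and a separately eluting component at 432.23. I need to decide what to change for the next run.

A chlorinated amine, 34 Da above the target, can form during this hydrogenation only if something supplies chlorine, as HCl buffer can. This lot was made from free base in acetic acid with no chlorine source, so that concern does not apply. The extra component is 2 Da heavier and has its own retention time, which fits ordinary over-reduction, possibly opening of the ether bridge. I will record it as over-reduced material and purify as usual. For the next run, I will keep the solvent system and stop once conversion to the amine is complete.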